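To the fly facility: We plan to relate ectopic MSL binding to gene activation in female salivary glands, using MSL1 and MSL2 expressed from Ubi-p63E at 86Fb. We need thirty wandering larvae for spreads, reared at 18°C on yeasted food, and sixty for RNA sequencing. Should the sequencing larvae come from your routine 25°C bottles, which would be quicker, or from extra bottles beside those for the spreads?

The quicker route would pair two measurements from animals raised in different conditions, on the assumption that they contain equal amounts of protein. A constitutive promoter doesn't guarantee that. Abundance reflects both production and removal, and cooling needn't slow them equally.

Your binding map would come from the cool larvae and your transcripts from the warm ones. If the cool larvae carry more protein, they could show binding at sites that are empty in the sequenced animals. You would then report binding without activation, where there had been no binding to begin with.

That is the direction to expect. In females, MSL1 and MSL2 expressed from Ubi-p63E at 86Fb are both more abundant at 18°C than at 25°C, the reverse of the GAL4/UAS trend. The evidence is narrow, and neither the size nor the cause is established.

We therefore suggest the extra bottles at 18°C, with the same transgene copy number for both assays. If you later want to bring in data from 25°C, first blot female glands from both temperatures for both proteins against a twofold dilution series. Include wild-type males as a reference for the normal dose, and confirm your key binding result at a shared temperature before merging the datasets.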